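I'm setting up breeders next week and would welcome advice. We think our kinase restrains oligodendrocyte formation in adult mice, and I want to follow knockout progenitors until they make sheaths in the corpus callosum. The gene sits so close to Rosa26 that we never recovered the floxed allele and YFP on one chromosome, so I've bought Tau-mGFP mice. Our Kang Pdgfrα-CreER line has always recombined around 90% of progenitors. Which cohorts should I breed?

Breed two, keeping Kang and Tau-mGFP apart. Together they can give seemingly nonspecific GFP throughout the brain, and dropping to one injection is unlikely to rescue it.

For tracing, cross Tau-mGFP to the weaker Rivers Pdgfrα-CreERT2 line, which marks some progenitors plus their offspring. Separate these by PDGFRα staining. Experience with these pairings is limited, so first look for distinguishable cells at days 7 and 30, alongside vehicle and Cre-negative littermates.

Partial deletion could hide your kinase's effect, so also breed reporter-free Kang mice, give EdU, and count new EdU-positive, CC1-positive oligodendrocytes.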